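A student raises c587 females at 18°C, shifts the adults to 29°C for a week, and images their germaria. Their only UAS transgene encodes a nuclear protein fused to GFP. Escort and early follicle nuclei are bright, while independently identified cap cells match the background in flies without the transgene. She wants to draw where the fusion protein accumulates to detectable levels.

Question 1. When does GFP understate the cells affected by c587?

It can do so during RNAi. Weak or earlier Gal4 activity may supply enough hairpin to deplete GFP-negative cap cells, even after rearing at 18°C.

Question 2. Does that apply to these flies?

No. They carry no hairpin, and the fluorescence comes from the very protein she wants to map.

Question 3. What should she draw?

She should copy the GFP pattern, shading escort and early follicle nuclei and marking cap cells as having no detectable fusion protein.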